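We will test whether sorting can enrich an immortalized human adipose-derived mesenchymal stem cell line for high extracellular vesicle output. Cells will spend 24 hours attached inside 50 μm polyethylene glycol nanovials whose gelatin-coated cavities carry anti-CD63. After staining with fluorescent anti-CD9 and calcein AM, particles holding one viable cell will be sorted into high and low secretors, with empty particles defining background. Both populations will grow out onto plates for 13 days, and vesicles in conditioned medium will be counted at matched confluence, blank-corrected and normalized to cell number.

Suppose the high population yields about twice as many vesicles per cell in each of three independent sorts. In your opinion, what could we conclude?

Both of your populations meet the same hydrogel, gelatin, antibodies, calcein and sorter, so a side effect of these matters mainly if it acts unequally and lasts for 13 days. The hydrogel might alter differentiation potential, since these cells respond to their substrate. But a brief stay on gelatin followed by prolonged growth on plastic is unlikely to change much, and a shared change would not create a twofold difference. Potency matters for later use of the cells, but it is not needed for this comparison.

Anti-CD9 does act unequally, because it binds the cell surface as well as captured vesicles, and the high fraction carries more of it. Empty particles do not control for that, so the sort may partly select large or CD9-rich cells. However, your final measurement counts vesicles independently of the sorting signal. Imperfect selection would tend to weaken the enrichment, and bound antibody will have been degraded or diluted over many divisions.

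Leftover anti-CD63 nanovials could also remove vesicles from the medium. They would have to take about half of the output, selectively in the low cultures, to produce your result. That is implausible with similar numbers of particles in both arms, especially after medium changes. Your blanks, matched confluence and cell counts deal with the more ordinary contributions from medium particles and growth differences.

You could conclude that nanovial sorting reproducibly separates this line into populations whose descendants differ about twofold in vesicle output per cell, and that the difference persists through 13 days of growth. That is a real enrichment of high relative to low secretors. Stating the gain over the parental line would need an unsorted comparison, and the result would not establish permanent stability, a genetic cause or greater therapeutic activity of the vesicles.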